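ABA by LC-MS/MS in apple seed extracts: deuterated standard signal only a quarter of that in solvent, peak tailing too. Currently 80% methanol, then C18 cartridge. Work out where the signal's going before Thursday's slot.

My bet is ion suppression, followed by cartridge loss. Compare equal standard spikes added before extraction, after cleanup and to solvent.

1. If the spike after cleanup is low against solvent, it's suppression. Try fivefold dilution. If that's insufficient, use Oasis MAX, washing with 5% ammonium hydroxide, then methanol, and eluting with 2% formic acid in methanol.
2. If the early spike is lower than the late one, it's recovery. ABA breaks through C18 in 80% methanol, so load below 10% methanol with 1% acetic acid.
3. If only extracts tail, suspect overload or strong injection solvent, and inject less in starting mobile phase. If standards tail too, replace the guard column.

Prepare dilutions and MAX extracts before Thursday so one run tests both fixes.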